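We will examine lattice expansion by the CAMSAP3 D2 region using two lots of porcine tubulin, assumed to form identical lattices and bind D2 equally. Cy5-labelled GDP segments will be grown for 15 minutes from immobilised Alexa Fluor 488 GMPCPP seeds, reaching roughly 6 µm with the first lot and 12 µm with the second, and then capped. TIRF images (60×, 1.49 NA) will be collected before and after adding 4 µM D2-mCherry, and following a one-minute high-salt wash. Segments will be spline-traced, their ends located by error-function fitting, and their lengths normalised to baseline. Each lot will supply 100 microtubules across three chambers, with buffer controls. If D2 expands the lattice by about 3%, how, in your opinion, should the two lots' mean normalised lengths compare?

A uniform 3% expansion adds about 180 nm to a 6 µm segment and 360 nm to a 12 µm segment, so dividing by baseline removes the length difference.

End-location errors do weigh more on shorter segments. If each length is uncertain by roughly 50 nm, an individual before-and-after ratio scatters by about 1.2% for the short lot and 0.6% for the long one. Across 100 microtubules, that contributes only about 0.12 and 0.06 percentage points of uncertainty to the means. The bias from dividing by a noisy baseline is below 0.01%.

A systematic shift would not average away, but opening a one-point gap between the lots would take about 120 nm of false length change per segment. Fitting the same Cy5 boundaries before and afterwards largely cancels fixed offsets, the caps prevent real growth or shrinkage, and the buffer controls would reveal imaging artefacts. A shift that large is unlikely.

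I would expect both lots to average about 1.03 with D2 bound, with somewhat wider scatter in the 6 µm lot. To the extent that the salt wash removes D2 and the lattice relaxes, both should return together towards 1.00.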